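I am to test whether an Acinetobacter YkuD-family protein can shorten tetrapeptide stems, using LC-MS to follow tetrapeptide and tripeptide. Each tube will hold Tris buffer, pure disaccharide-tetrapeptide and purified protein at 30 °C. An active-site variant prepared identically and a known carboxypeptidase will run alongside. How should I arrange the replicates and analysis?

A contaminating host enzyme is the obvious worry, but the identically prepared variant should reveal one.

I am inferring a reaction from the balance of two fragments, which misleads when they arrive ready-made from a source that also changes. In cells, losing a periplasmic transpeptidase deprives the wall of tripeptide stems, and its turnover products then mimic a cytoplasmic carboxypeptidase defect. That requires a wall shedding fragments. My tubes have none, and any new tripeptide must come from the one substrate I add.

I can therefore read conversion directly. I'll use three independent protein preparations, sample each at zero and four later times, and compare initial rates with the variant's. Tripeptide rising as tetrapeptide falls, above that background, will show that the protein can trim this substrate.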